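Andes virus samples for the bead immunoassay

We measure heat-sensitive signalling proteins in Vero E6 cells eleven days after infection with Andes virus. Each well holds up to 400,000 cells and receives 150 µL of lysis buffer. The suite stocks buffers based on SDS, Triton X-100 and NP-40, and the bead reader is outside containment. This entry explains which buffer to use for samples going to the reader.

1. Begin with 0.5% NP-40 for 30 minutes at room temperature. SDS seems safer because it denatures strongly and kills free virions, but infected cells can remain infectious in it at 1% without heat. Triton can also fail.
2. Challenge the finished buffer with 400,000 infected cells per 150 µL, in triplicate. This step matters most, as support for NP-40 is slim and virus stock cannot stand in for cells.
3. Dilute and concentrate each lysate twice on a 100-kDa filter to reduce toxicity. Take a saline-treated infected well through the same handling to confirm virus recovery.
4. Add a little virus to similarly filtered uninfected lysate, since retained micelles could hide survivors.
5. Grow everything on fresh cells for 7–9 days or longer, ideally with extra passages. Assay supernatants for immunostained plaques, because Andes virus barely damages monolayers.
6. Request biosafety clearance only if both controls grow and no treated replicate does. Do not calculate percentage kill, because survivors have multiplied.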